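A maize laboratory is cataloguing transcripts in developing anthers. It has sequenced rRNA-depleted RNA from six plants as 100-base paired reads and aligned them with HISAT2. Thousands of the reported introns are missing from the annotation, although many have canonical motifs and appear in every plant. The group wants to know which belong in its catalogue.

An unspliced read from one repeat copy can, through a variant or error, partly match a neighboring copy better. The aligner then splits it, inventing an intron. Because the copies are fixed in the genome, motif, overhang and recurrence checks can all pass.

It follows that the false intron's ends resemble each other, so align 100-base windows centered on its splice sites. It also follows that the matching segments recur, or the joined flanks exist unspliced, so count their genomic hits. EASTR applies both tests. Remove its flagged alignments before assembly, treating them as probable artifacts.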